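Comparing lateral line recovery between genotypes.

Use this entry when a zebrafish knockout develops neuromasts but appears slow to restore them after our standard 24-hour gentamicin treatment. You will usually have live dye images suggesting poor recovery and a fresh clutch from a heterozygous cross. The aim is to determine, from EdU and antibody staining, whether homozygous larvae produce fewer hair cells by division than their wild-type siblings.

The choice that matters most is to supply EdU during the damage. Proliferation peaks roughly 12 to 21 hours after acute injury, so many precursors probably finish S phase while still in gentamicin. Starting EdU at washout can flatten a severalfold difference, and extending that late pulse will not label cells that have stopped replicating.

1. At 4 days post fertilization, incubate larvae in 200 µM gentamicin plus 500 µM EdU for 24 hours. This marks precursors as they respond.
2. Incubate control siblings in EdU alone. Growth by itself can yield around four labeled hair cells per neuromast.
3. Fix part of each group at washout and count hair cells. You need survivor numbers to measure regrowth.
4. Move the rest to plain medium for 48 hours, allowing marked precursors to become hair cells.
5. Fix and stain for EdU, nuclei and otoferlin. Count double-positive cells through confocal stacks of the same neuromasts, then average per larva, since neuromasts within one animal are not independent.
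6. Subtract the group's washout mean from each recovered hair cell count. This measures regeneration without relying on the label.
7. Confirm that treated wild types show more labeling than untreated ones before assessing the knockout. Regrowth without extra label should first make you question the pulse timing.
8. Compare one-day and two-day chases and stain for cleaved caspase-3. A knockout deficit that deepens over time may mean that new cells are dying.
9. Report starting hair cell numbers for each genotype, because small neuromasts tend to grow back small.

The failure of late labeling has been described only qualitatively, and it does not show that division ends at washout. If you change the drug, dose or duration, pilot pulses during exposure, afterward and across both. For treatments of about an hour, labeling during recovery remains appropriate.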